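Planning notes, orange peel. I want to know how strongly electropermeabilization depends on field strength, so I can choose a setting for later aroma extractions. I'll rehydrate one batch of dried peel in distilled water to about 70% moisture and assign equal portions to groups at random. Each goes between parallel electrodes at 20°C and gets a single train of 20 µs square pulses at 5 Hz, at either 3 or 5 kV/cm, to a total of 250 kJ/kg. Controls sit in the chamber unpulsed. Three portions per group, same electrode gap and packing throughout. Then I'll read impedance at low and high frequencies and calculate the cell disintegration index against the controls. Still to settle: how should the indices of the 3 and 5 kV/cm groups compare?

The number that stands out is 250 kJ/kg. Peel at 70% moisture has a heat capacity of roughly 3.4 kJ/kg per degree, so without heat loss that energy would raise it by about 70°C, to around 90°C. Plant membranes begin to fail from heat alone at about 50–60°C.

Could the heat escape during the train? Assuming a conductivity near 1 mS/cm, I would need roughly five minutes at 3 kV/cm and under two at 5 kV/cm, and less as warming raises the conductivity. A centimetre or two of peel also takes minutes to cool. The electrodes will remove some heat, but both groups could well reach damaging temperatures, with the faster 5 kV/cm treatment running hotter. The controls stay at 20°C, so they cannot correct for this.

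I therefore expect similar indices, with both groups losing most of whatever membrane integrity they had. Any small advantage at 5 kV/cm could be thermal. Drying will also have damaged many membranes already, so the range available to measure may be narrow. Matching indices would not show that field strength is unimportant, and I couldn't choose a setting from them.

I'll first compare the impedance spectra of untreated and freeze-thawed rehydrated peel. If they barely differ, there is little left to permeabilize, and the field comparison needs fresh peel. Otherwise, I'll compare the two fields at about 2, 5, 10 and 20 kJ/kg, which limits warming to roughly 6°C. Any higher dose will go in short trains with cooling between them, keeping the core below about 35°C. I'll record the temperature straight after pulsing, include unpulsed portions given the same warming, and return everything to 20°C before reading impedance.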